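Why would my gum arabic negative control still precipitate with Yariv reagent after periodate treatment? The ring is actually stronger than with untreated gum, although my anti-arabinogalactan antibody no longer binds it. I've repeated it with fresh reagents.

Periodate spares the part of gum arabic that Yariv recognizes. Beta-glucosyl Yariv binds the beta-1,3-galactan backbone, whose residues lack the adjacent free hydroxyls that periodate cleaves. The side chains, which carry most anti-arabinogalactan epitopes, are readily attacked. Your antibody result therefore suggests the treatment worked, and the stronger ring probably reflects easier access to the backbone. Periodate followed by reduction and mild acid hydrolysis is in fact a standard way to prepare that backbone, so treating harder is unlikely to give you a negative.

Two other effects could contribute. Fragmented gum diffuses differently, so a larger or denser ring needn't mean proportionally more binding. Also, if you skipped reduction, leftover aldehydes could cause aggregation or nonspecific precipitation. Fresh 50 mM sodium borohydride for an hour or two at pH 8 to 9, followed by dialysis, removes them.

To check, run treated and mock-treated gum at 0.1, 0.25, 0.5 and 1 mg/mL on parallel gels, one containing beta-glucosyl Yariv and the other alpha-galactosyl or alpha-mannosyl Yariv. Keep 0.15 M NaCl in both, include a reagent blank, and leave them overnight in a humid box. Rings only with the beta reagent mean real binding. Rings with both mean nonspecific precipitation, in which case reduce and dialyse again.

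For future experiments, use untreated gum with the alpha Yariv as your negative control. If you need a negative sample against the beta reagent, dextran is a simple choice. If it must come from gum arabic, you'll need to destroy the backbone, for example with exo-beta-1,3-galactanase after Smith degradation, and confirm that the ring disappears.

Keep your treated gum as a negative for the antibody, but use untreated gum for Yariv standard curves, since the two respond differently per microgram.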